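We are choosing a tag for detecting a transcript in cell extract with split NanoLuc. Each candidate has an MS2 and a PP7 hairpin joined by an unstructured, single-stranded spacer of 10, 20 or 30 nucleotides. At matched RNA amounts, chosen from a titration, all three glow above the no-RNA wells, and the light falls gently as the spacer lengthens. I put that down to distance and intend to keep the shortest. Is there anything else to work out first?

Your spacers are single-stranded and unstructured, which lets the hairpins swivel relative to each other. Spacer length sets orientation when it builds a helix within a rigid junction. There, roughly ten added self-pairing nucleotides can make a half turn and extinguish the signal, while about twice as many bring some back. Your tags have no such helix to hold an angle, so there is no reason to search for a trough or rebound. Longer tethers simply bring the halves together less often. Your reading is sound, so go ahead with the 10-nucleotide spacer.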